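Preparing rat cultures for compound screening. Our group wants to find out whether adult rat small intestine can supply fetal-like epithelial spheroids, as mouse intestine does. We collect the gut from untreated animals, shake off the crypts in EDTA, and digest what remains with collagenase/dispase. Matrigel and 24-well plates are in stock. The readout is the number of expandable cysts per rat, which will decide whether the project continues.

Seed half of each digest in liquid onto solidified Matrigel, and cover it only after an hour of attachment. In adult mice, this turns success in a minority of animals into success in nearly all. The benefit is unestablished in rats, so embed the other half directly for comparison.

1. Solidify 150–200 µL Matrigel per well, so that cells land on it without sinking in.
2. Add washed cells in 250 µL EGF/Noggin/R-spondin medium. Keep gel out of this suspension, or they cannot settle and spread.
3. Allow one hour at 37°C. Spreading may act as an injury signal, although that is unproven.
4. Remove the fluid and loose debris carefully, and set 100–150 µL Matrigel over the adherent cells to enclose them.
5. Give both formats 500 µL of that medium with 10 µM Y-27632, then basal medium after 48 hours, so that only seeding differs.
6. Count cysts near day six and replate in domes. Accept only those that grow without mesenchyme or added growth factors, because ordinary organoids also become cystic beside mesenchyme.

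Empty domes alone do not justify ending the project.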